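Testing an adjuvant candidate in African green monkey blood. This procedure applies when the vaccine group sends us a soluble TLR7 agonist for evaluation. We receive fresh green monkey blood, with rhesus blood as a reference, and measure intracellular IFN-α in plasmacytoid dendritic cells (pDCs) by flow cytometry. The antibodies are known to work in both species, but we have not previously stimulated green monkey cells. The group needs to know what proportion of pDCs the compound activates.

The main decision is when to stop secretion. Allowing 8 hours for the response to build can lose an early burst, because released cytokine cannot be stained. With inactivated SIV, for example, induction is strong by 2 hours and subsides sooner in sooty mangabeys than in macaques. A new species or compound needs its own timing check.

1. Start isolation as soon as blood is drawn, and match handling between species. A few hours' delay may weaken pDCs. This is poorly documented, so test a held aliquot if delays are unavoidable.
2. Condition cells at 4 million/mL in 1 ng/mL IL-3 for 30 minutes to support pDC survival.
3. Set up candidate, unstimulated, vehicle and 10 µM CL097 wells. The controls distinguish an inactive compound from unresponsive cells.
4. Add 10 µg/mL brefeldin A at 2 hours, with parallel wells from the same draw blocked at 4 and 8 hours. Support for early blocking is limited, and a slow compound may need longer. Addition before 2 hours is unvalidated.
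5. Collect RNA from wells without brefeldin A at 2, 4, 8 and 18 hours. Divide reference-normalized IFN-α expression in stimulated cells by the unstimulated value. This fold induction reveals when the response starts and ends, although it describes the bulk culture.
6. Stain at 18 hours. Gate live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells and record the IFN-α-positive percentage. Negative controls should be below 2%, so that weak responses remain distinguishable.
7. Adopt, for both species, the block time that captures the shortest response. If early mRNA is abundant but staining is faint, revisit timing before concluding that signaling is poor.
8. Report strength and duration separately, because a single overnight percentage can make a potent, short-acting adjuvant appear weak.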